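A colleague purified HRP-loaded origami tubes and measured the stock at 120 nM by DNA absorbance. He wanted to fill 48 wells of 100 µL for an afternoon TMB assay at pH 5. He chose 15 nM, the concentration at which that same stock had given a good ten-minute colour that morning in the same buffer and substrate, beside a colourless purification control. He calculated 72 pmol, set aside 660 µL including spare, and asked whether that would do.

His amount is right, and he can proceed.

This kind of calculation goes wrong when a concentration that suits free HRP conjugate is transferred to origami counted by absorbance. Some particles may be empty, and enclosure may alter the enzyme's rate. Open tubes at pH 5 can lose roughly four fifths of the activity per mole with oPD, and more with TMB, whereas well-filled closed cages can boost turnover close to tenfold with ABTS at pH 7.5. Since labs' findings conflict for reasons still untested, such a transfer calls for a direct rate comparison under your own conditions.

His 15 nM, however, came from these very tubes, on the same day and in the same assay mixture. Whatever their occupancy and turnover, both are already reflected in the colour he saw. Applying a further factor would waste material and could push the signal off scale.

The usual sum holds: 15 nM × 100 µL × 48 / 1000 is 72 pmol, or 600 µL of stock. His 660 µL leaves 10% extra for pipetting.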